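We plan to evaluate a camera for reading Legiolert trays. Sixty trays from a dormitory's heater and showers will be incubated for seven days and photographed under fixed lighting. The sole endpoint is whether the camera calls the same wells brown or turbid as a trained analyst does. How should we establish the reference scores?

Comments: One signal is standing for one organism, and such signals can have additional sources. A genetic switch used to target fly hearts, for example, probably also acts in pumps serving the wings. Likewise, other bacteria can fill one shower's trays with positives, inflating its *Legionella pneumophila* estimate.

That error, however, requires attributing the signal to a species. This endpoint concerns appearance alone, and a brown well should be scored brown whatever grew in it. Ordinary visual reading is the right reference.

1. Have the analyst score every well according to the kit instructions.
2. Photograph each tray immediately, keeping the two sets of calls independent.
3. Report agreement separately for visually positive and negative wells.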